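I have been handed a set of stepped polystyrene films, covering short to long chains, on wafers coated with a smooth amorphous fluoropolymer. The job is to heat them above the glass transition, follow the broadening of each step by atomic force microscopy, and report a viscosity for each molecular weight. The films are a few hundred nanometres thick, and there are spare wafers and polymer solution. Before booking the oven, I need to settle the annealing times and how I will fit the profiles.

The usual fit assumes that the melt sticks to the substrate. On this coating it slides. Slow levelling gives far less slip than dewetting, probably because some chains stay adsorbed, but what remains can carry most of the flow. Above roughly 100 kg/mol, I should expect a slip length b near 300–350 nm. Tens of nanometres would suit only my short chains.

First, I will estimate b, taking N as the molar mass divided by 104 g/mol:

b_ideal = aN[1 + (N/Ne)²]

b* = aNe/n

1/b = 1/b_ideal + 1/b*

The monomer size is a = 0.3 nm, the entanglement length is Ne = 517 monomers, and n = 0.45 is the number of adsorbed chains per chain cross-section. These values belong together, so I must not substitute a textbook Ne. The product aNe sets the scale of the plateau, b* ≈ 345 nm.

Second, I will divide my no-slip annealing times by F ≈ 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. This works best for shallow steps. For long chains at 200 nm, F is about 6, so an ordinary fit would return a sixth of the true viscosity.

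Third, I will anneal an identical film on bare silicon beside each sample, since a good fit alone cannot reliably separate slip from low viscosity. Fitting the silicon profile with b = 0 gives v, the surface tension divided by viscosity, and hence the viscosity. With v and the measured thicknesses fixed, I will fit only b on the coating by numerically solving:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

Finally, profiles should collapse against x/t^(1/4), and different thicknesses should agree on b. The equation formally assumes b is much smaller than h, so b could come out low by up to about 30%. If the collapse fails after the initial transient, I will consider a strong-slip model. Outside 8–373 kg/mol, 120–160 °C or shear rates around 10⁻⁶–10⁻⁵ s⁻¹, my estimates need checking by measurement.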